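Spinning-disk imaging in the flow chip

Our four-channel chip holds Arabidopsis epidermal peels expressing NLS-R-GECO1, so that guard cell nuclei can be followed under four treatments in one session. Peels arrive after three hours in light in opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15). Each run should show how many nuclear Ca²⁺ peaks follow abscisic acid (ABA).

1. Keep the full recipe for opening stomata, but make the chip's buffer without CaCl₂. Even alongside 50 mM KCl, 20 µM calcium can drive nuclear fluctuations that resemble ABA responses.
2. Record five baseline minutes in this buffer. No chelator is needed. Start promptly, because lengthy withdrawal could weaken responses.
3. Deliver ABA in the same solution, since returning calcium would be another stimulus.
4. Before your first experiment, run full-length vehicle channels with and without calcium, because the evidence comes from one laboratory. Confirm that nuclei without calcium stay quiet yet still respond to ABA.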